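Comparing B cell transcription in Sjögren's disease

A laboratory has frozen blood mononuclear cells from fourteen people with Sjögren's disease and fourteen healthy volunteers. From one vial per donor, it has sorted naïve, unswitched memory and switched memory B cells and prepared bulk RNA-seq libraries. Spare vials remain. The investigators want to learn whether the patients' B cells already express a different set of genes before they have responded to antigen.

Each library averages whichever cells fell inside a gate. Some memory cells are IgD+ CD27−, so they enter the naïve tube. If patients have more of them, the average changes even when true naïve cells are identical. Rerunning sorted cells with the same markers cannot expose this.

Gates drawn computationally on sequencing-based protein measurements (CITE-seq) can admit nearly a third memory cells, whereas fluorescence-sorted naïve cells from healthy adults appear about 95% unmutated. The gap is unexplained and laboratories' results are mixed, so measure your own fractions.

1. Sort on CD19, IgD, IgM, CD27 and CD38. Keep the mixed IgD− CD27− population separate, and report marker definitions.
2. Most importantly, sequence each donor's receptors or reconstruct them from the RNA-seq reads. Naïve cells should be IgM/IgD and essentially unmutated. Isotype alone misses unswitched memory.
3. Count mutations per sequence against germline. One or two do not establish memory identity, while ten or so are typical of it. Bulk read fractions exaggerate plasmablasts, which express abundant immunoglobulin.
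4. Compare contamination between groups. If fractions are clean, keep your gates.
5. Only if contamination is demonstrated, consider drawing polygons around the dense population on CD20 against CD24, then CD21 against CD24. For naïve cells, keep CD20-low/mid, CD24-low/mid, CD21-mid events. For switched memory, keep CD24+, CD20-low/mid, CD21-high events, and for unswitched memory, keep CD24+ events.
6. Pilot the yield in both groups. These gates lose many cells, including CD21-low populations, for modest gains. They have been tested only computationally, and not in autoimmunity.
7. Compare contamination again, because refinement can leave its link to disease intact. If it differs, include it in sensitivity analyses or confirm findings in single cells before calling them intrinsic.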